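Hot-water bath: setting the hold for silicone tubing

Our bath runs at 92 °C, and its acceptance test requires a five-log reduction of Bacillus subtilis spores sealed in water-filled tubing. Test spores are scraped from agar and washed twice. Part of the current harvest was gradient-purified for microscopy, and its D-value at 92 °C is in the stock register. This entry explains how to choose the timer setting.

Measure the kill time on the twice-washed stock. Lightly washed spores, especially from plates, outlast purified spores of the same harvest in wet heat, so the registered D-value would give too short a hold.

1. Record the sporulation format, washes and any preheating, because the result belongs to that preparation. Matching core water, calcium dipicolinate or germination cannot justify substituting another.
2. Heat twice-washed spores in water at 92 °C and plate timed samples, so that the measurement represents the test.
3. Plot log10(N/N0), the log surviving fraction, and read the time to −5. Curves can bend, so use five times D, where D = −1/slope, only if yours is straight throughout.
4. Repeat with another harvest and take the longer time. Add the tubing's heating lag and a margin, since batches vary.
5. Verify at the coldest point with the same preparation, loading enough spores to detect five logs of killing.
6. Remeasure whenever cleanup changes. Evidence for the effect covers few strains, and no general correction factor exists.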